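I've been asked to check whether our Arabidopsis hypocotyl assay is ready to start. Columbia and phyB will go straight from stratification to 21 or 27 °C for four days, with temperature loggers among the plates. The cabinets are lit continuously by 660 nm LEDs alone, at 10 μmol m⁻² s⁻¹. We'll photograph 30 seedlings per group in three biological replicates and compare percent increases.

The obvious worry is that plates won't sit at their set temperatures, but the loggers will show that.

More interesting is that we're reading one stimulus through growth that another also controls, so an unlucky background could hide the response. In continuous white light at 100, seedlings warmed from germination barely respond because CRY1 masks the effect. There I'd need dimmer lamps, a cool start or short days, or wild type might look nearly as unresponsive as the mutant.

That masking needs active CRY1, though, and CRY1 senses blue and UV-A. Our LEDs supply neither. Continuous red at 10 suits a four-day assay from germination: I expect Columbia to gain about 140% and phyB very little.

The plan can run as written. I'll calculate 100 × (L27 − L21)/L21 from each genotype's mean lengths, and report those lengths alongside it.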